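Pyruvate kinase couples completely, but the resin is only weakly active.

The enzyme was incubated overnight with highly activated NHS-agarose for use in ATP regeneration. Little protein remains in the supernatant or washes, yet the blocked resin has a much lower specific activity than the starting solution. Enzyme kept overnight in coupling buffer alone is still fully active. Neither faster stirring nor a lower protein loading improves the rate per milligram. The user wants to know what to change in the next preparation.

A quick report based on protein uptake would call this preparation a success, although much of the bound enzyme is not working. With buffer damage and diffusion looking unlikely, the leading explanation is that too many lysines have reacted, distorting the enzyme or restricting its movement.

Reducing the number of reactive groups is the standard remedy. It becomes risky when the support is hydrophobic, as lignin is, because the exposed backbone probably inactivates adsorbed protein. That case needs dense functionalization or a hydrophilic coating, and a binding test on quenched support. This resin is agarose, which adsorbs very little protein, so apply the standard remedy.

Use a less activated grade, or let some of the esters hydrolyze in buffer before adding enzyme. Shorten coupling to about an hour, block promptly with ethanolamine, and wash. Compare activity per gram and per milligram of bound protein with the original batch. Keep the mildest conditions that retain enough enzyme. If activity remains poor, try attachment through a different group, such as a terminal tag.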